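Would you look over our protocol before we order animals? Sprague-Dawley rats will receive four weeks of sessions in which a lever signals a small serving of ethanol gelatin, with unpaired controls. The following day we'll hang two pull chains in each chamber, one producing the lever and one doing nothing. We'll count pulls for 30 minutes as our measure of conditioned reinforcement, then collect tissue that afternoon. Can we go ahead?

The experiment ends irreversibly on the same day that the animals begin learning the response you measure. At that stage, activity may reflect inspection of new objects or an incomplete grasp of their consequences, and a preference can go undetected. Your rats might tug both chains alike, leading you to call the cue ineffective with no opportunity to test again. Neither the inactive chain nor the unpaired group prevents that error.

With liquid ethanol and nose-poke apertures, the opening test can miss reinforcement that shows up in the second and third, or only the fourth. Sometimes it shows only in sign-trackers, the rats drawn to the lever during training. The record is mixed, as this comes from one laboratory and food cues in others commonly succeed in one session. For gelatin and chains, treat it as a possibility to test.

Move tissue collection back, and run about four daily sessions without gelatin, identifying sign-trackers before the first. Hanging the chains briefly a day early is optional, but keep all four tests, because habituation doesn't ensure an immediate preference and exploration remains only a candidate explanation. Follow both chains across days, since a preference can come and go. Analyze group, chain and session together, and write the corrected comparisons into the protocol now, including sign-trackers versus the rest of the paired group.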